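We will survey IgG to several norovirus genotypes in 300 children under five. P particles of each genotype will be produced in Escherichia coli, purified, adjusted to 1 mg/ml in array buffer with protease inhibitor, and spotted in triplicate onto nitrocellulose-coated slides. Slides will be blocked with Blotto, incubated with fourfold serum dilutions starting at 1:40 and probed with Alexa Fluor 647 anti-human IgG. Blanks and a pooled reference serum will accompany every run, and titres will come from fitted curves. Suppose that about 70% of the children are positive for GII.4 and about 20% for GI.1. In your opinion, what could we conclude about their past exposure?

You could conclude that past infection with GII.4 or related viruses is common in these children, and much more common than infection with GI.1 or its relatives. With 300 children, each estimate has a 95% sampling margin of roughly five percentage points, far smaller than the gap between them.

Could spotting have damaged the P particles enough to hide antibodies? Nitrocellulose binds proteins noncovalently, and these are applied without heat or denaturant, so much of their folded surface should survive. Infection also raises antibodies to many epitopes, and losing a few would seldom turn a positive serum negative at 1:40. The 70% result itself shows that spotted GII.4 is recognised. To create the gap, spotting would have to destroy most GI.1 reactivity while sparing a similarly folded protein, yet GI.1 still detects antibody in about 60 children.

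As usual for IgG surveys, the figures describe exposure to antigenically related strains, and positives in young infants may be maternal. The design supports GII.4-like viruses as the more frequent early childhood exposure.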